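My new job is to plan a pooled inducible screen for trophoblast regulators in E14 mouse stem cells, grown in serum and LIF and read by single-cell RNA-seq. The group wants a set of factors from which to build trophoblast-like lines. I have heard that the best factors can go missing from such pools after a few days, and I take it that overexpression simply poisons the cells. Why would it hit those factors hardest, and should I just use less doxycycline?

The usual first move would be to lower the dose and still wait five days. But that bets the screen on toxicity, which I have only assumed. Potent factors do often reduce net growth and increase death, and some all but vanish by day 3 or 5. I'd put differentiation itself ahead as the reason, perhaps with slower division, without ruling out toxicity. If changing fate is the handicap, a dose that spares the cells might also weaken the response I want.

Timing helps under either explanation. Many potent factors have already shifted the transcriptome at 24 hours, and collecting then gives more hits. I will score distance from controls, look for trophoblast markers among the hits, and record cell counts beside all scores. Early hits that disappear will get individual retests.

Before we build lines, candidates will get three days of induction, then withdrawal and profiling on day 7 against uninduced and continuously induced cells.

I will keep the dose, take the main sample on day 1, and add day 3 for slower regulators.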